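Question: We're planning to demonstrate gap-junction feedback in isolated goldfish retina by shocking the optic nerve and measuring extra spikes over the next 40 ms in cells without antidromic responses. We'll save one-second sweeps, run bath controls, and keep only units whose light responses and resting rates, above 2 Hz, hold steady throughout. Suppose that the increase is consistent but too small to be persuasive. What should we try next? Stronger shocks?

Best answer: A dying preparation is the usual suspect, but your stability requirement covers that.

I'd look instead at the assumption that a larger effect would be better evidence for its mechanism. Synchronous stimulation of many fibres may make cells more responsive in addition to activating their partners, and turning it up could amplify either process.

Stronger shocks might thus buy you an impressive peak that you wrongly put down to coupling. A blank bath trial and the lack of an antidromic spike wouldn't protect you, since both are compatible with a nerve-dependent change in excitability.

That may be part of what happens in salamander, where the quick excitation resists a gap-junction blocker and the slower suppression is the part that disappears. I can only suspect the same of goldfish, so examine the two individually. First search your full sweeps for reduced firing over hundreds of milliseconds. Then, at unchanged shock strength, compare 100–200 trials before and during 100 µM meclofenamic acid in the same units. If the reduction vanishes and the peak stays, build your feedback argument on the reduction, and don't present the peak as coupling.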